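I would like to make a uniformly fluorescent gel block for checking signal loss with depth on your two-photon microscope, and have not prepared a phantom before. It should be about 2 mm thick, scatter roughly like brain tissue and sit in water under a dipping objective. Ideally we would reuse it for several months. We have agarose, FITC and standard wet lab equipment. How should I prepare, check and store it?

I would use 2% agarose with fluorescein for signal and 1 µm plain polystyrene beads for scattering, sealed under a coverslip. Sealing matters because FITC simply mixed into agarose washes out within hours.

Dissolve FITC at 1 mg/mL in DMSO. Melt the agarose in 50 mM bicarbonate or borate buffer at about pH 9, cool to 55 °C, and add dye to about 20 µM and sonicated beads to roughly 0.3% solids. This should approximate brain's scattering length of 150 to 200 µm at 800 to 900 nm. Intralipid at about 1% is cheaper but keeps poorly. Pour into a 2 mm spacer on a slide, cover without bubbles and seal with epoxy. Make a second block without beads as a reference.

Put water on the coverslip, set the correction collar if there is one, and take stacks at three positions at constant, low power. Subtract background and plot log signal against depth. The slope is about minus two divided by the scattering length, and the clear block should stay nearly flat. Adjust the bead concentration accordingly.

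Store it dark and humid at 4 °C with 0.02% sodium azide in the gel, never frozen, and recheck monthly. If your objective cannot tolerate a coverslip, replace FITC with 0.5 µm fluorescent beads, which stay trapped in bare gel, and measure their brightness against depth.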